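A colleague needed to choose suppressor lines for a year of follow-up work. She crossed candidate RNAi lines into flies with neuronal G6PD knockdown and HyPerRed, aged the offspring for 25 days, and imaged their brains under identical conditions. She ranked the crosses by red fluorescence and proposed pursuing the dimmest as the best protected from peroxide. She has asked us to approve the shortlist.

Redox sensors can go dark after prolonged metabolic disruption, beyond the fading of age, so this ranking could reward reporter failure. The effect is poorly characterized and needs checking in her crosses.

Before approval, she should show that every genotype, at each age compared, exceeds sensorless background and brightens upon peroxide addition. Dark brains should be counted as unmeasurable, and ranking should use an age when all crosses pass. She should then confirm protection at day 25 by staining for 4-hydroxynonenal relative to N-cadherin, favoring lines with less damage than knockdown alone.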